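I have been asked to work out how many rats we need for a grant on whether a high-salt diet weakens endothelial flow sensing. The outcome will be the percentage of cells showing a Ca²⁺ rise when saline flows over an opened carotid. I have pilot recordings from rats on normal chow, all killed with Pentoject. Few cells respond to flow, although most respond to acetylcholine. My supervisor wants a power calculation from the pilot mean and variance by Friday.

Before I calculate anything, do I believe this baseline? At 2–2.5 dyn/cm², nearly every cell in a healthy carotid should respond. Pentoject can almost abolish that response, even after dissection and washing. The acetylcholine result doesn't reassure me, because flow seems to work by releasing the endothelium's own acetylcholine, and adding it skips that step.

If I use these numbers, I could be budgeting dozens of rats to detect a fall in a signal we had already switched off. Killing both diet groups the same way would just silence both.

So I need a new pilot. I'll verify the perfusion, then ask for a few rats killed with rising CO₂ at our approved fill rate, with death confirmed by femoral exsanguination. I'll score flow alone and 100 nM acetylcholine separately, and take the between-rat variance from those flow responses.

If the facility requires pentobarbital, Euthatal appears to spare the response. The evidence comes from one laboratory, though, so I would first check our bottle against CO₂. Friday's estimate will have to be marked provisional.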